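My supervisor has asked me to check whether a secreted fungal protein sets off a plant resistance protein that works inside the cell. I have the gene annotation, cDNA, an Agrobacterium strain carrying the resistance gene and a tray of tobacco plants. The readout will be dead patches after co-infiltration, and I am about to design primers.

With one construct, I could wrongly report no recognition. A predicted signal peptide cut can remove a few essential residues, yet some effectors fail when left whole. I will therefore clone the entire spliced coding sequence and test both forms. If the prediction exceeds about 30 residues, or two predictors disagree, I will add cuts every five or six residues from around 20. That spacing is only a rough guide. Using one vector throughout, I will count repeatable necrosis from any form, provided it requires the resistance gene.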